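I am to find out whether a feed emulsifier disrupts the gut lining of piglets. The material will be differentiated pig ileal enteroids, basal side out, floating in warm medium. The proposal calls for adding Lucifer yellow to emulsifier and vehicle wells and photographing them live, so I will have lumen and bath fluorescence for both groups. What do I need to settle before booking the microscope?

I need to know what an undamaged pig enteroid does with this dye. Suspended, differentiated, basal-out enteroids from human jejunum accumulate it at 37°C behind working junctions. Labs differ in their results on that, and I can't assume it carries over to pig ileum. Still, if mine do the same, scoring glow as injury would condemn my controls.

So a vehicle-only pilot comes first. I'll load with 100 µM dye for 30 minutes at 37°C, rinse three times in dye-free medium with calcium, and count the bright fraction. Keeping them warm, I'll read those lumens against nearby background at 30, 60 and 90 minutes from dye addition. A second loaded sample gets 2 mM EDTA for 30 minutes to open the junctions. Dark lumens might never have loaded or might have emptied during rinsing, so if there are many, I'll also image a sample left in dye, before and after EDTA.

If EDTA releases dye that otherwise stays put, I'll test the emulsifier for gross damage by retention. If lumens fill only after EDTA, I'll use exclusion.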